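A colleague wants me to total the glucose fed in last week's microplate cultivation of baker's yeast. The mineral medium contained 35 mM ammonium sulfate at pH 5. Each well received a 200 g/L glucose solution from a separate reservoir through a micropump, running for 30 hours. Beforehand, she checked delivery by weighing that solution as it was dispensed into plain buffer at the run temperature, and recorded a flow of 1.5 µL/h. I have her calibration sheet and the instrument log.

Does it matter that she calibrated into buffer and cultivated in ammonium medium? It would if the sugar came from crystals embedded in standard silicone. There, ammonium at about 20 mM or more approximately halves measurable delivery, perhaps through a reaction inside the matrix, and I would want a calibration in the real medium.

Her glucose was pumped from its own reservoir. There is no release matrix involved, and the nitrogen source in the receiving well does not set the volume dispensed. Her calibration applies as it stands.

I will use the ordinary calculation, mass = concentration × flow × time. Since 200 g/L is 0.2 mg/µL, a flow of 1.5 µL/h supplies 0.3 mg/h. Over 30 hours, that comes to 9 mg per well in 45 µL of feed. No burst term or adjustment for ammonium, acidity or osmolality belongs in this sum.

After the routine look through the log for pump interruptions, I will send her that total, listing any glucose in the starting medium separately.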